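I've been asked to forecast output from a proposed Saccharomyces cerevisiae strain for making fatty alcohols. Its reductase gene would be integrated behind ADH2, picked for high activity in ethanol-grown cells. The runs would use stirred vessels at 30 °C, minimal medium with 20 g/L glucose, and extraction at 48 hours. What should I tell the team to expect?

Before calculating anything, I notice that I'd be borrowing a number from cells with another upbringing. A physiological state can outlive the conditions that set it, so matching the final conditions isn't enough. I remember that freezing tests on cereal leaves predict winter survival better after weeks of natural frost than just after hardening, possibly because frost changes the membranes. The freezer is the same, but the leaves aren't.

Here ethanol is my freezer. The reference cells grew on it throughout, whereas ours would come to it from exhausted glucose. I couldn't deduce the consequence from leaves, but for ADH2 in minimal medium it is roughly thirtyfold lower reporter expression, perhaps because protein synthesis has slowed by then. Titre needn't scale exactly, but my forecast would be far too hopeful, and we might condemn the reductase.

I'll tell them to expect weak expression, since performance on ethanol is no guide to performance after the diauxic shift. I'll propose SSA1, which rises during the shift and peaks near our 48-hour extraction, with HXT7, peaking near 24 hours, as runner-up. Support for SSA1 is thin and comes from reporters, so I want GFP time courses in our medium, watching for early leakiness, then growth and titre with the reductase behind the best two.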